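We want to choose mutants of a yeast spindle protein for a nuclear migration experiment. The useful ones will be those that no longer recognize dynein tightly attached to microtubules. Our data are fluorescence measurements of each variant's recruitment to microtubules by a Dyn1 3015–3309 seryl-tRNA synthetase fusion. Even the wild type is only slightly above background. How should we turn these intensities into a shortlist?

First replace the fusion by grafting Dyn1 3097–3220 directly onto the synthetase's coiled coil. Alternatively, disulfide-link a 3019–3309 fusion (85:82 helix register) through K3077C/A3250C, keeping buffers non-reducing.

The reason follows from how intensity arises:

Signal = background + bound fusion × recruitment per fusion.

Starting four residues earlier, at 3015, gives the weak 89:82 register. Microtubule affinity is roughly ninefold below the graft's, reducing the first factor, and the altered conformation can reduce the second. Wild type and defective mutants then crowd together near background. Remeasure, then shortlist by (signal − background)/bound fusion.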